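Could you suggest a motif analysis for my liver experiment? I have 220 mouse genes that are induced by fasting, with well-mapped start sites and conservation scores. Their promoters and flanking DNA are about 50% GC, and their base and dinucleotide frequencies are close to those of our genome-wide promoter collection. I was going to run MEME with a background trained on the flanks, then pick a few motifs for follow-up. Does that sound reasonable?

Yes, go ahead with that background. It becomes a concern when promoters are unusually AT-rich. A model trained on such DNA expects many AT-rich words and can hide real sites, so one then also searches with a genome-wide promoter model and pools the results. Your sequences already resemble the genome-wide collection. The two models would be nearly the same, and a second search should add little.

Remove recent duplicates, then run MEME on the 200 bases upstream of each start. Try 500 afterwards, bearing in mind that extra sequence can weaken a signal. If one motif dominates, mask it and rerun. Scan with the resulting matrices and with those of known fasting regulators, such as CREB.

Validate as you normally would, by checking enrichment over dinucleotide-preserving shuffles, clustering near the start and conservation, with correction for the number of motifs. Take the best-supported candidates to the bench. Before reading much into an absence, see whether your settings recover established elements, since rare or degenerate sites can elude any search.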